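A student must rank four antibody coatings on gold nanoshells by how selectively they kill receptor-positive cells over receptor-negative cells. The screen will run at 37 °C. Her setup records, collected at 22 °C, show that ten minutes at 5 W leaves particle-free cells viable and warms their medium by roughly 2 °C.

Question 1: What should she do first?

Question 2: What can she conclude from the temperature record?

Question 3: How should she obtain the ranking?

Answer 1: She should titrate the laser on both lines at 37 °C without particles, beginning at a tenth of her bench setting. Tolerance can shrink three- to fivefold, so she should presume 5 W is damaging. Using the screen's plate, volume, heater and timing, she can test 0, 0.5, 1, 1.5, 2 and 2.5 W. At 24 hours, she should compare blank-corrected metabolic signal, counts and death staining with equally warmed, unirradiated wells.

Answer 2: It cannot establish safety. Adding 2 °C to 37 °C predicts almost no thermal dose, yet the cell layer may run hotter, and injury begins around 41–45 °C. The mechanism is unsettled and the evidence is narrow, so she must measure survival directly.

Answer 3: She should work below the first decline in the more sensitive line, with nontoxic nanoshell concentrations and unbound particles washed away. Each coating needs untreated, laser-only, particle-only and combined wells before she compares killing between lines. Otherwise, light alone could kill receptor-negative cells and make every coating appear unselective.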